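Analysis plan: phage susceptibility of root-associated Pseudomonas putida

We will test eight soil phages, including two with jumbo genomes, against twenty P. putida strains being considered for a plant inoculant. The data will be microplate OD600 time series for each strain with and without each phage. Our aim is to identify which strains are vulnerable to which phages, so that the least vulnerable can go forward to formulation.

The integration window will be settled before any strain is classed as resistant. The conventional virulence index ends when the uninfected culture reaches stationary phase. Related Elvirus jumbo phages of P. aeruginosa lyse their isolation hosts after that point in plant-based LB and consequently score very low. Whether this extends to P. putida is not established, but it would make a vulnerable strain look safe, so we will check for it.

1. We will infect 200 µL of growing culture at OD600 0.1 with 10 µL of phage at 2 × 10⁸ PFU/mL, using viable counts to check that this gives roughly 0.1 phage per cell. Stocks will be purified, as toxins, tailocins or endolysins in crude lysates might reduce density.
2. All pairs and controls will be read in triplicate every 15 minutes for 24 hours.
3. We will define R(t) as the area under the infected curve up to time t divided by the corresponding area for the same strain uninfected. It will be evaluated at the control's plateau and at 24 hours, with values below 0.8 scored positive. This threshold is a working choice whose accuracy is unproven.
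4. Where both endpoints give the same calls, either will serve for those pairs. If any pairs are consistently positive only at 24 hours, we will use 24 hours throughout. That outcome would demonstrate late suppression without identifying its cause.
5. Speed will be tabulated separately as the earliest time at which R(t) is below 0.8. We will also view each curve for transient lysis hidden by regrowth.
6. Serial dilutions of 10⁹ PFU/mL stocks will be spotted on all strains, including liquid negatives. We will use 0.5% top agar generally and 0.3% for the jumbo phages, allowing time for slow plaques.

Single plaques will confirm a host. Suppression without plaques will be reported as unconfirmed, since prophage induction might produce it even with purified stocks. We will advance the strains with the fewest positives across both assays.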